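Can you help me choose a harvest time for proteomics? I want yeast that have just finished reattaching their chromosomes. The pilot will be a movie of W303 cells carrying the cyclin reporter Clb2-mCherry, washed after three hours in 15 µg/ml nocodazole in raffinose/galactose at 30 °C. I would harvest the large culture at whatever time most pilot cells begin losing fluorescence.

Put Mad2-GFP into the pilot first. Under these conditions, most W303 cells that completely degrade Clb2 begin while this checkpoint protein still forms foci, which ordinarily indicate unattached chromosomes. Your harvest would capture cyclin destruction without assuring reattachment.

Film both reporters from G1, include drug-free cells, and compare each cell's Mad2 spot intensity at Clb2 decline with its own G1 baseline. Look for a window dominated by cells whose foci cleared first. Harvest then if one exists, and otherwise describe the sample as a mixed population undergoing cyclin degradation.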